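## Low plasmid editing can mislead

When you test Cas9 guides against plasmid targets injected into zebrafish embryos, low indel frequencies in whole-embryo lysate are unsafe evidence of a weak guide. Too little plasmid editing is detected unless nuclei are isolated through a sucrose cushion, a finding that rests on bench experience rather than a documented comparison.

With isolated nuclei and 3 fmol of Cas9 ribonucleoprotein (RNP), plasmid editing tracks genomic editing at a lower level. Use it to rank guides roughly, not to predict exact genomic frequencies.

## A workable procedure

1. Inject 10 pg of plasmid into the cytoplasm at the one-cell stage, then 3 fmol of RNP into the yolk. This starting value is twice the 1.5 fmol used to rank guides on genomic targets.
2. After 24 hours at 28°C, dechorionate 20 embryos. Wash three times in 1 ml of ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6).
3. Homogenize on ice in 20 μl of buffer and spin at 10,000×g for 8 minutes at 4°C.
4. Resuspend the pellet in 200 μl of ice-cold buffer, underlay with 200 μl of ice-cold 1 M sucrose in PBS, and spin at 5,000×g for 8 minutes at 4°C. Repeat this step once.
5. Lyse the pellet at 0.05 embryo/μl in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K. Incubate at 55°C for 2–3 hours, then at 95°C for 10 minutes.
6. Amplify about 600 bp across the target with backbone primers, Sanger sequence, and analyze by TIDE.

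## Why it helps

Indels arise mainly through repair in the nucleus, and PCR amplifies edited and unedited templates together. A likely explanation is that unedited cytoplasmic plasmid dilutes the edited nuclear copies. Isolating nuclei should also help if the background instead comes from plasmid in yolk or outside cells.

## Checks and limits

If your system differs, split a batch injected with a known active guide and compare plasmid indels in whole lysate and nuclei. Skip nuclear isolation only if both show clear, similar editing.

This approach works for pUC19-based targets with dual-guide RNP, mostly HiFi Cas9. Other backbones, stages, species, Cas9 formats and deep sequencing are untested, so treat whole-lysate plasmid readings there as unvalidated. Genomic targets need only crude lysate.

For plasmid targets in zebrafish embryos, isolate nuclei by default and start with 3 fmol of RNP.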